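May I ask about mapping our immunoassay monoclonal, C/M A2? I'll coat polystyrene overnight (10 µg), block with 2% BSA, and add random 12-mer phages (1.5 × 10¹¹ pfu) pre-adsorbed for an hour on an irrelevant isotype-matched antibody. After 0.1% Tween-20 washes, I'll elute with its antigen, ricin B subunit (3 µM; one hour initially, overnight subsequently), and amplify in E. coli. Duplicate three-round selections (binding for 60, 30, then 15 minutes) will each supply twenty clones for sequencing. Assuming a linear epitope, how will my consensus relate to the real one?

An antibody recognising a linear epitope usually gets most of its binding energy from roughly three to six side chains within a short stretch. Panning enriches peptides that present those side chains at the right spacing, while the other positions remain free to vary. Your pre-adsorption depletes phages that bind shared antibody surfaces, and elution with the B subunit favours those occupying the antigen-binding site.

I'd wonder about overnight elution also releasing plastic or BSA binders. A few may turn up, but they are unlikely to produce the same antigen-like motif in different peptides from two separate selections.

So I'd expect your consensus to be a partial copy of the real epitope, with the key contact residues conserved in order and spacing, some conservative swaps, and variable positions between and around them. It may sit at different places within the 12-mers. Align the unique sequences, then match the shared motif to the B subunit. That should locate the epitope's core, although its outer boundaries will be less well defined.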